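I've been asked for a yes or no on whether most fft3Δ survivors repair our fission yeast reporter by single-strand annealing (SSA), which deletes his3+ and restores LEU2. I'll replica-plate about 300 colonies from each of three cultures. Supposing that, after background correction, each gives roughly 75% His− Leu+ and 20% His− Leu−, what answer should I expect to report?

I'm inferring a DNA event from later growth, and such indirect scores lose positives that stumble at the later step. In this mutant, colonies with the SSA product can fail without leucine and be mistaken for end joining. That may well happen on my plates.

To mislead me, though, the missed colonies would have to carry the total across one half. The Leu+ class would already put SSA at 75%. Reassigning every double negative would raise it to 95%, and both figures are a majority.

So I'd expect to report yes. I'll run the ordinary replicas, count them, and give the His− Leu+ fraction as the minimum share of SSA.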